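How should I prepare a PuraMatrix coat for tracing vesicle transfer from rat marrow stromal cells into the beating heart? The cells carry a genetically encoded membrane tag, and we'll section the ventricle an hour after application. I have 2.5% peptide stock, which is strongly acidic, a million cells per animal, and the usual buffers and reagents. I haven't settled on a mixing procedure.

Free dye leaking into tissue is the classic objection to such tracing, but your encoded tag avoids it.

The delicate choice is how to introduce cells to a carrier whose harsh-looking storage conditions also keep it fluid. Correcting those conditions in advance can make a material solidify in the tube, when it probably needs to finish on the target to hold together.

Here the temptation is NaOH. It clumps the peptide and increases cell death, so tagged debris could pass for vesicles. Sonicating the clumps restores survival, but the coat then leaves the heart within an hour, whatever a tilt test suggests, and you could miss real transfer.

Don't neutralize. These cells cope with the mixture's pH 4–5 for an hour. Dilute 26 µL of sonicated stock to 40 µL with concentrated sucrose, to about 10% sucrose. With the heart exposed, gently pipette in the cells in 40 µL Hanks' solution, giving 0.8% peptide. Apply it dropwise, and check that the coat is still present when you collect the heart.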